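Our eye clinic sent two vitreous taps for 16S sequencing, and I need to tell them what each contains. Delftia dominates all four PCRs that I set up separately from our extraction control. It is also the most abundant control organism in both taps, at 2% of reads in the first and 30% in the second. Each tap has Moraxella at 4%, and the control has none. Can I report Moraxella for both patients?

Report Moraxella for the first tap only, using each tap's Delftia level as its benchmark. Taxa exceeding Delftia pass. Those under 20% of its level are dropped, and intermediate ones count as probable only when no control contains them.

Your 4% beats the first benchmark of 2%, but misses the second tap's floor of 6%. A Moraxella-free control cannot rescue it, because reagent DNA at roughly a molecule per reaction turns up in some tubes and skips others.

Should a scant specimen offer no steady benchmark, amplify it several times and trust only repeated findings unexplained by controls.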